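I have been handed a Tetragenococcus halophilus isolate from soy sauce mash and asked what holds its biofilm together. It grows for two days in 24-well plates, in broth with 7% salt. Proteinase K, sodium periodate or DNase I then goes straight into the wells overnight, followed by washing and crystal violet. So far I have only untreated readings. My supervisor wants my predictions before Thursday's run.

My instinct is to predict three decreases, but absorbance is roughly retained biomass times dye bound per unit biomass. Protease and periodate could both raise it, possibly by loosening cells that stay attached and take up more dye. DNA may be the scaffold even at two days, and DNase can work in salty spent broth. I will tentatively predict a fall with DNase and allow for unchanged or darker wells with the others. The evidence for this pattern is thin, so I need to test our strain.

First I will extract matrix from density-matched biofilm and planktonic cells with cation exchange resin. Similar fluorescence at 280 nm excitation and 370 nm emission would hint that the protein is ordinary surface material.

Each reagent gets a complete buffer control and cell-free blanks. I will stain spare wells when treatment starts, to track further growth, and photograph everything before dissolving the dye. Then I will calculate R = (treated − its blank) / (control − its blank), test both directions, and check any rise against attached cell counts.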